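You might think that the tallest survivors of a fungal infection carry the least fungus. In Arabidopsis infected with Verticillium, the least stunted families can carry the most. Development time is probably responsible, since slow families tend to be more stunted yet less colonised. A ranking can follow a background trait instead of the property you wanted.

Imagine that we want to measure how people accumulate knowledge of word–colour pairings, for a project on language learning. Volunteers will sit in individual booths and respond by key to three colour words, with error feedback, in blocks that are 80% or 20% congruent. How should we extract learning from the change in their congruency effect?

Our blocks, like those families, differ in a background trait. The biology is unrelated, but the inference is just as vulnerable. Frequent pairings are also likely to be the most recent pairing for their word, and repeating that word's response is quick. So someone who remembered only the last encounter could look like an excellent accumulator of statistics.

That encounter may lie several trials back, where previous-trial covariates never look, and retrieving it can produce the full effect. Labs differ on this, so treat it as something to test. In the raw sequence, find each word's latest appearance within the block. Score the response as matching, +0.5, or different, −0.5. Discard first appearances, and fit congruency by block with and without that score. If the interaction vanishes, you have no evidence here for accumulation. If it stays, learning and control both remain candidates.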